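On a quick reading, I'd have assumed that a gene delivery vector described as using two receptors enters equally well through either. With the BaEV coat, human cells carrying only the alternative receptor admit very little. Doses established on ordinary cells mostly reflect the better receptor, so they greatly overpredict delivery. A calibration quietly assumes that new material resembles the old.

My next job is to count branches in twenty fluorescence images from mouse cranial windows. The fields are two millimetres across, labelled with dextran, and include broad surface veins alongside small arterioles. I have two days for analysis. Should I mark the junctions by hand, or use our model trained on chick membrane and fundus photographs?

The training photographs correspond to the ordinary cells, and my broad veins to the cells nobody calibrated on. The model might break those veins into vessels of the size it knows, making the cortex seem too richly branched.

I can only suspect this for cranial windows. In skinfold chamber fluorescence images, though, such a tool can render one thick vessel as a mesh and count a fork repeatedly. Totals can be about ten times manual ones even with similar lengths and a good-looking overlay.

I'll count by hand, which at roughly twelve minutes each should take four hours. Before trusting the model with later batches, I'll compare its overlays with my marks, widest veins first. Each should have one centerline, no internal loops and one marker per real fork.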